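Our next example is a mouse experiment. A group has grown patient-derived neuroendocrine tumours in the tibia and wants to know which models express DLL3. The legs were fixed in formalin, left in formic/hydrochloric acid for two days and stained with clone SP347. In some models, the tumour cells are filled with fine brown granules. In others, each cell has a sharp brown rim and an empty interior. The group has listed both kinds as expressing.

Move the models with rims alone off that list and mark them indeterminate. You might expect acid only to remove antigen, but a day or two in this mixture can also give negative cells membranous SP347 staining. Genuine DLL3 is typically granular and cytoplasmic, so the models with granules stay. The others cannot be called negative, since true signal may have been erased. Settle them by staining undecalcified tumour, ideally from the same leg. The evidence comes from a few cell lines, so check your protocol by running known negative cells through it.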